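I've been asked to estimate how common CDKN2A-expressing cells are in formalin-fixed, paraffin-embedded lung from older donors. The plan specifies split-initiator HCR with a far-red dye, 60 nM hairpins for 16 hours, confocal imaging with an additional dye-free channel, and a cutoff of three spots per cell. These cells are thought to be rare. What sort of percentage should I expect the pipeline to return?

Anyone would ask about glowing age pigment, but the dye-free channel will let me identify and drop those cells.

What bothers me more is that a few spots decide each call, after a long reaction with plenty of amplifier to spare. Unused amplifier can yield occasional signal by itself. When nearly all the objects being scored are negative, even infrequent errors among them can rival the true positives.

For me the spare material is hairpin. At 60 nM overnight it can give nonspecific signal in these sections, probably by clinging to tissue or polymerizing untriggered. That signal carries the real dye, so my empty channel won't reveal it. I should expect a percentage that may be too high, and could make a rare population look common. Only controls can tell me by how much.

I don't want to sacrifice brightness by stopping early, so I'll tune the concentration. A tenth of the standard, 6 nM per hairpin overnight, is reported to be cleaner and still supports cell classification in lung. That means 1 µL of each of my two 3 µM stocks in 498 µL of buffer. Since the recommendation comes from a single laboratory, I'll set it beside 20 and 60 nM on adjacent sections containing known positive cells, giving each a no-probe partner. I'll keep the lowest concentration that still finds those cells, then reset the three-spot cutoff from the counts and images.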